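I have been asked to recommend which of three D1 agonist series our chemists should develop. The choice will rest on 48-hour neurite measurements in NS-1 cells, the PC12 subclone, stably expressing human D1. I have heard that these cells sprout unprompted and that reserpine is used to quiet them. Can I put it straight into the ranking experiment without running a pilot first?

Yes, I can. My host, receptor and readout are exactly those for which the remedy works. These cells produce dopamine, it stimulates their D1 receptors, and neurites follow. Either 10 µM reserpine or 10 µM SCH-23390 inhibits that growth, but SCH-23390 blocks the receptor our compounds need. Reserpine drains the dopamine supply and lets an added agonist act.

With plain medium, I would be directing months of chemistry by how much each series adds to cells that are already stimulated. So all compound wells and their vehicle wells get 10 µM reserpine. My positive control will be 10 µM SKF81297, which restores growth in that medium within 48 hours. Untreated parental and D1 wells can go on the same plate to tell me how high the background is and how far it drops.

I could keep and seed the cells in 10 µM haloperidol, washing well the next day because traces might blunt the responses. They would still sprout afterward without reserpine.

I will skip the pilot and rank the series by 48-hour outgrowth above reserpine plus vehicle.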